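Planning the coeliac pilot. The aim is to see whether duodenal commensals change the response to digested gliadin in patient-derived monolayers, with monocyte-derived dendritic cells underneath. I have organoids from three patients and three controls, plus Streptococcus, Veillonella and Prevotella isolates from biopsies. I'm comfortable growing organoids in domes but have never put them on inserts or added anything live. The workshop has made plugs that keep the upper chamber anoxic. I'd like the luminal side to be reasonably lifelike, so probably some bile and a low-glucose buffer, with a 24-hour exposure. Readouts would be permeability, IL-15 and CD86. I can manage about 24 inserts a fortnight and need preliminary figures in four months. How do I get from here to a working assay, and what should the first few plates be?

Run one plate per fortnight, starting with one control line. First, seed about 200,000 cells per collagen IV-coated 6.5 mm insert, grow to confluence and differentiate for four days.

On plate two, add plugs and 50,000 dendritic cells, and cross 0, 2 and 4 mM conjugated bile (4:1 with lecithin) with and without bacteria for 24 hours. Include unplugged sterile 0 and 4 mM wells. Under hypoxia, bile and commensals can each damage monolayers yet be tolerated together, so check this with your isolates. Keep the dose nearest 4 mM whose inoculated wells match plugged buffer-only wells for viability and permeability, even if either component alone fails.

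On plate three, titrate bacteria in that bile from 10^4 to 10^6 CFU, checking pH and survival. Shorten to six hours if Streptococcus takes over.

On plate four, add 0.5 to 1 mg/mL endotoxin-tested gliadin digest, with an enzyme-only control.

Then run three patient and control pairs, crossing gliadin with bacteria in triplicate, leaving one spare fortnight. Confirm tolerance in each line. If sterile bile wells die, shorten all exposures or use bile-free sterile controls and report the mismatch. Measure IL-15 in lysates too, because little is secreted.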